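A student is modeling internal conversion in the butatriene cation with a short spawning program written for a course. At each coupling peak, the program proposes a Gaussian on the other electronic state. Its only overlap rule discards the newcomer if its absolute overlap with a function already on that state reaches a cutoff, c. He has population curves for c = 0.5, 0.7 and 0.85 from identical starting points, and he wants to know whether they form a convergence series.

Population transfers only into accepted children, so begin with the acceptance condition. Let P be a child's absolute overlap with its parent, and R its largest with existing functions. FMS90 demands R < omax < P. Increasing omax therefore admits some candidates while excluding others, which motivates its empirical 0.4 to 0.6 range.

Here the condition is simply R < c. For a given basis, any candidate passing at 0.5 also passes at 0.85. The student can treat his curves as a normal convergence series, increasing c until populations settle while keeping the overlap matrix well conditioned.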